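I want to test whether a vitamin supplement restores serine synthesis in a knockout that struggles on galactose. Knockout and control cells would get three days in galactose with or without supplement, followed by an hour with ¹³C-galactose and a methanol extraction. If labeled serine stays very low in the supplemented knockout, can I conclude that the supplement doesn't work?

Best answer: Not from that alone. You are asking one substance both to create the stress and to report on it. When a nutrient is stressful because it is used slowly, it may also deliver label slowly, so scarce product needn't mean a blocked pathway. Galactose trickles into glycolysis, and I suspect that even your controls would have little labeled 3-phosphoglycerate, though evidence on short galactose pulses is thin. You could discard a supplement that works.

Keep galactose for growth and trace with [U-¹³C₆]glucose. Spike a low, piloted dose into the existing medium and extract triplicates at 10 and 30 minutes. That labels the precursor well, yet is short enough for an established block to show. Check that 3-phosphoglycerate labeling matches across groups and that the untreated knockout lags in M+3 phosphoserine and serine, then ask whether the supplement closes that gap.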